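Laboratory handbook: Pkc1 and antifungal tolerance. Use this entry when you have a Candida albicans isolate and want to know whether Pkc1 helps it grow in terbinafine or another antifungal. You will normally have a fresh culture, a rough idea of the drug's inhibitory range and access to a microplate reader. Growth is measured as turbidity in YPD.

1. **Match the inhibitor to the antifungal, and use staurosporine for terbinafine.** Cercosporamide is tempting for its selectivity, but it can give a false negative with terbinafine and reportedly lets hypersensitive mutants resist it. Either inhibitor suits fluconazole, fenpropimorph or micafungin, and agreement between the two adds confidence. Check every new pairing, even when the drugs target one pathway. The terbinafine exception rests on limited evidence and has no proven mechanism, so step 6 explains how to test it.

2. **Titrate the inhibitor by itself.** Cover about 5 to 1,000 ng/mL staurosporine in twofold steps, and select the highest concentration retaining about 90% of growth. This limits direct toxicity. Reference doses are 37.5 ng/mL with terbinafine and roughly 300–500 ng/mL with fluconazole.

3. **Prepare antifungal gradients with and without inhibitor.** Include levels that alone leave more than half of normal growth, because enhancement cannot be seen in wells that are already clear. Incubate for 48 hours at 30°C and measure OD600.

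4. **Normalize each gradient separately.** Subtract blanks and divide by that gradient's antifungal-free control to remove the inhibitor's own effect. Compare MIC80 values, the lowest concentrations suppressing growth by 80%.

5. **Verify activity before trusting a negative.** The inhibitor should enhance a known partner such as micafungin. Passing rules out a dead stock but leaves compatibility untested.

6. **Test for interference.** Improved growth with inhibitor at inhibitory antifungal levels indicates antagonism. Include a hypersensitive strain if one is available. If the inhibitor rescues it, change inhibitors, because the negative cannot be interpreted.

7. **Limit the claim.** Staurosporine acts on many kinases, so firm attribution needs genetic confirmation. Some negatives are real: isolates overexpressing the Cdr1 pump can remain largely fluconazole resistant under Pkc1 inhibition, although the same is not established for terbinafine. Repeat the dose and compatibility checks for any other medium or species.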